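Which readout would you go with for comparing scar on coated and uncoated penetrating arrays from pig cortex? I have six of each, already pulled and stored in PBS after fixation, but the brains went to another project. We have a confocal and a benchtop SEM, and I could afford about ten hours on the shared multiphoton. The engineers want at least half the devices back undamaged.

I'd use label-free SHG on all twelve, with collagen coverage per shank as the main readout. It keeps six per group and, at low power, leaves the devices returnable. Call the result adherent fibrous tissue, though, because most glial scar stays in the brain, and a coating can change how much tissue comes away. Ask the other project now for the implant sites, as even a few sections stained for GFAP, Iba1 and NeuN would measure scar more directly.

- Photograph and code every array first. Keep them at 4 °C, adding 0.02% sodium azide if the engineers agree.
- Spend the first two multiphoton hours on setup and unused coated and uncoated controls, since a glowing coating could masquerade as a group difference.
- Image in PBS with a long working distance dipping objective, exciting at 900 nm and collecting through a narrow 450 nm bandpass. Start around 5 mW to protect the metal and coating, and record green autofluorescence alongside for total tissue.
- Allow 35 minutes per array, alternating groups, which leaves an hour spare. Sample the same eight to ten preselected shank positions, covering edge and centre, in 3 to 5 µm steps.
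- Score tips, shafts and base separately and blind. Record sheets bridging the tips apart from the rest, since normal pia also gives SHG and may be displaced at removal. If a sheet has vessels and you have pre-insertion photographs, tile it in the spare hour and overlay its mirror image. Matching vessels indicate pia, which shouldn't count as scar, and large spikes in any late recordings there argue against failed penetration. Without a match, call its origin unresolved.
- Compare one value per array, paired by pig where possible, with and without unresolved tissue. Six per group will reveal only large effects.

Afterwards, stain three per group with DAPI and antibodies to GFAP and Iba1 for confocal, to see which cells are attached. Put those same six in the SEM last to check for coating cracks and delamination, because drying is irreversible. The other six go back unstained.

If the coating swamps the SHG or there is hardly any collagen, switch to confocal autofluorescence and reflectance on all twelve and measure total tissue coverage. It is less specific, but preserves the devices and saves your multiphoton budget.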